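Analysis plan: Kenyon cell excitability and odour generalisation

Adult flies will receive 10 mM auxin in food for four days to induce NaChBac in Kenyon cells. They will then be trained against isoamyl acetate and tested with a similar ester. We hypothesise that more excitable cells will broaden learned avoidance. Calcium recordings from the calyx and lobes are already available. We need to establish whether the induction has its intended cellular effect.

**Primary endpoint.** Validation will rest on spike rate against injected current on day four. Calyx and lobe signals will be descriptive only, because both can normalise while firing remains almost absent.

**Recordings.** We will patch approximately ten somata per group in vivo, including auxin-fed controls without NaChBac. Cells held near −60 mV will receive one-second steps from −40 to +100 pA in 10 pA increments, adjusted for reliable control firing. Narrow spikes will be verified visually, and plateaus longer than 100 ms will be logged separately.

**Supporting measures.** We will compare peak rate and input resistance. NaChBac current will be confirmed in voltage clamp, with and without recordings below 0.8 GΩ, which can obscure it.

**Fallback.** Should patching fail, we will use unthresholded odour ΔF/F averaged across all somata, retaining non-responders.

**Decision rule.** Generalisation will be interpreted in terms of hyperexcitability only if spike counts rise at matched current. A fall will prompt a replacement manipulation and fresh validation. Weaker expression is a candidate, although its excitatory effect is only a modelling prediction.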